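On agar containing little chelator, bacteria lacking their transferrin receptor can still grow on a spot of transferrin. The protein probably sheds iron that a different transporter captures, making the receptor seem unnecessary until more chelator is added.

Likewise, mammalian cells missing the sorting factor AP-1 empty their Golgi at normal speed, because cargo escapes through microtubule-dependent tubules. The delay emerges when microtubules are disrupted. Each defect is hidden until a second route is restricted.

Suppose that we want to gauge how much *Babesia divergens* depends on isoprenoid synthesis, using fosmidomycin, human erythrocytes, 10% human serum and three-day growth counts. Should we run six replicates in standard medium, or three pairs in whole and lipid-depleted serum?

Counts cannot distinguish an unimportant pathway from one with a backup. Serum prenols, like the stray iron or the tubules, could bypass the block and make us understate dependence.

Choose the pairs. In *Plasmodium falciparum*, salvaged lipid from just 10% plasma, probably geranylgeraniol, is protective, and delipidation reduces the IC50 some threefold. Whether *Babesia* does this needs checking:

1. Split each donor's serum, then delipidate and dialyse half.
2. Add 30 µM palmitate, 30 µM oleate and 6 µM cholesterol to that medium, and confirm drug-free growth.
3. Titrate the pairs together, including a 5 µM geranylgeraniol arm, which should show protection if salvage operates.
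4. Report paired IC50 ratios, without calling depleted serum or lipid-rich albumin salvage-free.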